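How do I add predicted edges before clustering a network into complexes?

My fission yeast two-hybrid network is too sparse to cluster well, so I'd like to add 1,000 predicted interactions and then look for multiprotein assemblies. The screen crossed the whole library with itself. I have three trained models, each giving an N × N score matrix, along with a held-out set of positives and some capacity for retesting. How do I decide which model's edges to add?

Most people would sort each matrix, measure precision in the top 1,000 and take the winner, perhaps after retesting a sample. That can select a model whose edges connect almost nothing. The diagonal holds self-pairs, which are positive far more often than other pairs and confirm at the bench because the homodimers are real. In your graph they are only loops, and cannot join two proteins into a complex.

Before clustering, do the following.

1. Measure the imbalance. If your N proteins have S self-interactions and E other interactions, compare S/N with E/[N(N−1)/2]. The ratio approximates the reward for just picking loops.

2. Count the loops in each top 1,000, among its held-out hits, and in any retests. Models differ greatly here, and you can't assume the answer from the architecture. The number of proteins covered won't reveal it either.

3. Make your choice on masked data, which matters most. Delete diagonal cells and training pairs from every candidate set, and delete self-interactions from the held-out positives. Select a full 1,000 again, then recompute precision and area under the precision-recall curve. If you add edges protein by protein, bar each from choosing itself.

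4. Judge the diagonal on its own, against self-pairs picked at random and by training degree, since well-connected proteins self-interact more often. A model that wins only here may still help you annotate homodimers.

5. Compare the surviving edges with a baseline scoring each pair as degree(A) × degree(B), and break performance down by degree. Edges piled onto hubs or a few dense families could dominate your clusters.

6. Retest a sample of the masked list with positive and random reference pairs. For each pair type, report positives/(positives + negatives), counts and confidence intervals, with autoactivators and failed tests shown separately. Earlier retests made up mostly of self-pairs do not validate these edges.

Add the 1,000 edges from the model that leads on pairs of different proteins, and then cluster.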